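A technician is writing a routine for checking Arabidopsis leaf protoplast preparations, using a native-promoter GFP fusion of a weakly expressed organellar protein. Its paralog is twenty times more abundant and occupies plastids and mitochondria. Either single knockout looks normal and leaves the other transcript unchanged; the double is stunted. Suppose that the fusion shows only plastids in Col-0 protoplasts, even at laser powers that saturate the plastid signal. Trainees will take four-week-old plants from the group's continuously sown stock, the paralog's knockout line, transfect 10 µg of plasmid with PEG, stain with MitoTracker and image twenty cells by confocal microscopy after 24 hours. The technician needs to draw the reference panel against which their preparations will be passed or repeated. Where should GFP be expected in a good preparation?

We have seen the fusion only in plastids, but we saw it in Col-0, and the trainees will use plants lacking the paralog. So we need to ask whether anything between plasmid and image could differ.

The native promoter should behave much the same, since the knockout leaves our gene's transcript unchanged. That tells us nothing about where the protein goes, though. Once translated, the precursor can enter a plastid, enter a mitochondrion or be degraded. Could a faint mitochondrial pool have been missed in Col-0? Saturating the plastid signal without seeing one argues against that. Could the abundant paralog normally keep it out? Simple competition for import is unconvincing, because the paralog is only one of many precursors using that machinery. A more specific effect is possible, such as our protein surviving in mitochondria only when the paralog's binding partners are free, but we have no direct evidence for it.

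The genetics makes that idea tempting. The paralog knockout looks normal and the double is stunted, so our protein covers something that matters. If that job were mitochondrial, our protein would have to get there in the knockout. However, nothing tells us that the mitochondrial job is needed for normal growth. Both proteins occupy plastids, and redundancy there explains all three mutant phenotypes without any change in targeting. We therefore can't draw mitochondria on the strength of the genetics.

At the microscope, chlorophyll bleed-through could mimic weak plastid GFP, but the usual narrow GFP detection window deals with that. Untransfected cells will be dark even in a good preparation, so we judge location only in expressing cells.

We should draw GFP in plastids, coinciding with chlorophyll, with MitoTracker marking separate small bodies. I am moderately confident of this, because the knockout itself is untested. Before issuing the panel, we should transfect the knockout alongside Col-0 once and use the knockout images as the reference, so that trainees are not made to repeat good preparations if a real mitochondrial pool does appear in that line.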